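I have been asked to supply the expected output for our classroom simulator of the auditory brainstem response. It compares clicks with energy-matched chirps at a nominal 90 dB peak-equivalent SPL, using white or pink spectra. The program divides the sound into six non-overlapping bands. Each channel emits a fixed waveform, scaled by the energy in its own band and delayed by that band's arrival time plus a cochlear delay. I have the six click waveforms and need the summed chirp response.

Can I just shift and add? In a real ear at this level I would not, because intense low frequencies also reach the base. A chirp probably puts that drive out of step with the local one, shrinking basal responses, especially with pink spectra.

Here, though, each channel responds only to its own band. There is no second drive to stagger, so the chirp changes timing alone. For each spectrum, I will shift the click waveforms by the chirp's band arrival times, sum them, and report that as the simulator's expected output.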